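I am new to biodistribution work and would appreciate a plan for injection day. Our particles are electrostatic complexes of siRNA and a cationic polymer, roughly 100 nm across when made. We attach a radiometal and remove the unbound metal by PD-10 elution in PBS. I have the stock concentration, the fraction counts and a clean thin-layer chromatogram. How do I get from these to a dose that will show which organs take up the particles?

Organ counts arise wherever the label comes to rest, whether tissue took up a particle or a capillary trapped a clump. Your column step can create such clumps, around a micron wide, possibly through resin contact and weakened charge repulsion in PBS. Injecting the eluate directly could therefore exaggerate lung uptake, however clean the chromatogram looks.

Combine the fractions richest in both label and particles, and push them through a sterile 0.22 µm PVDF membrane. Roughly four fifths should come through. Assay that liquid for activity and, using a calibration curve of your particles, for concentration. Then calculate volume as dose per kilogram × body mass ÷ filtrate concentration. Using the stock value would badly underdose the animals. Confirm that the volume is allowed and the activity sufficient.

Beforehand, do a nonradioactive run. Make sure the labeled particles remain well below 220 nm, the filtrate shows one population with polydispersity below about 0.3, and the siRNA stays bound. The lung benefit is inferred from improved size and has not been directly demonstrated.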